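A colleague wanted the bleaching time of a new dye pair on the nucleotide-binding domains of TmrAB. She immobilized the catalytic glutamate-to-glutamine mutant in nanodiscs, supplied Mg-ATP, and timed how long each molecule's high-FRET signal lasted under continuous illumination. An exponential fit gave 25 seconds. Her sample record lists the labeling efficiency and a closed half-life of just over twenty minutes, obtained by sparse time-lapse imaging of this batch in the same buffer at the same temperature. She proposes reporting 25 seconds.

Her reading is sound. A high-FRET period can end through either bleaching or opening, so equating its length with dye survival goes wrong when the protein opens on a similar or shorter timescale. That can happen even with a catalytic mutant, as in bovine MRP1, which stays closed only about half a minute. Here the closed lifetime is already known for the same material under the same conditions, and it is far longer than the signal lasts.

The arithmetic confirms this. A half-life of twenty minutes corresponds to a mean closed time of 1,200/ln 2, or about 1,700 seconds. Competing rates add, so k_bleach = 1/25 − 1/1,700 per second, giving a dye lifetime of about 25.4 seconds. Opening changes the answer by less than 2%, which is smaller than the usual uncertainty of such a fit.

She can complete the analysis in the ordinary way.

1. Select spots that contain one donor and one acceptor and begin in high FRET.
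2. Time each from the start of illumination until the signal is irreversibly lost.
3. Keep molecules that are still fluorescent in the last frame as censored observations, since discarding them would shorten the estimate.
4. Divide the total observed time by the number of losses, and confirm that a single exponential describes the survival curve.
5. Give the uncertainty, which in relative terms is about one over the square root of the number of losses.
6. Report the laser power, frame time, temperature and oxygen-scavenging system, because the value applies to those settings.

There is no reason to add a vanadate-treated sample or look for another reference. This mutant stays closed for much longer than her dyes survive, and she should report a bleaching time of about 25 seconds.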